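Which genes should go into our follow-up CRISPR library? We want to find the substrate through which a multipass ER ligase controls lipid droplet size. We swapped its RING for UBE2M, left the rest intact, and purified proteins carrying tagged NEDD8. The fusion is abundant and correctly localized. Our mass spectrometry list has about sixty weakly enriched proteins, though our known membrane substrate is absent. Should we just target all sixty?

Hold the order, because that list may be background. A fusion retaining the membrane region can be abundant yet almost inactive, while a short soluble piece can label even membrane substrates. Make two more RING-free fusions: the smallest cytosolic domain likely to bind substrates or ubiquitin, and that domain extended through its neighboring binding region. Compare all three with unfused ligase in knockout cells. Rescreen with those that raise total NEDD8 conjugates and modify your known substrate, then choose genes. Fragments aren't proven to win for every ligase, so trust those blots.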